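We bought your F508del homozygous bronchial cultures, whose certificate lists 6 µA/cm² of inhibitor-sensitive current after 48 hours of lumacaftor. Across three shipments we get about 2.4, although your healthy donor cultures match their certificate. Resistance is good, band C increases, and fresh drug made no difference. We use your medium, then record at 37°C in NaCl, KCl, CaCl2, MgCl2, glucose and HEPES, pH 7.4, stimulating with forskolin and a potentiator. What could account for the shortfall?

The likeliest cause is that your recording solution has no phosphate. Without it, lumacaftor-rescued F508del-CFTR currents can fall by about as much as yours have, while wild-type currents hold. Sodium-coupled phosphate uptake probably helps the mutant channel open, and phosphate in the culture medium isn't enough. That would fit your normal healthy controls and increased band C. Try adding 1.24 mM K2HPO4 and 2.4 mM KH2PO4 to both baths, reducing KCl to offset the extra 4.9 mM potassium. Keep sodium on both sides, add calcium last at about 1.2 mM to avoid precipitation, and set pH 7.4 at 37°C.

The next candidate is the lack of bicarbonate, which supports part of the anion current, although I'd expect that to affect the healthy cultures too. The fix is Krebs solution with 25 mM bicarbonate, gassed with 95% O2 and 5% CO2. Check also whether the certificate specifies a chloride gradient, since symmetrical solutions usually give smaller currents.

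Third is drug handling. Prolonged ivacaftor exposure destabilises lumacaftor-rescued protein, so add the potentiator only in the chamber. A typical schedule is 3 µM lumacaftor basolaterally for 48 hours, refreshed at 24 hours, followed during recording by 100 µM amiloride, 10 µM forskolin, 1 µM ivacaftor and 10 µM CFTRinh-172. Follow the certificate wherever it differs. An ineffective potentiator would also hurt the mutant selectively, so replace that stock if you only replaced the lumacaftor.

To tell these apart, split corrected inserts from one shipment between your present saline, saline plus phosphate, and gassed Krebs containing phosphate. Use three or four per group, with vehicle controls if you can spare them, and equilibrate for 20 minutes. Recovery in both new solutions points to phosphate, while recovery only in Krebs points to bicarbonate.

If neither helps, send us the lot numbers, raw traces and insert area used in your calculation, so we can compare them with the conditions behind the certificate.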